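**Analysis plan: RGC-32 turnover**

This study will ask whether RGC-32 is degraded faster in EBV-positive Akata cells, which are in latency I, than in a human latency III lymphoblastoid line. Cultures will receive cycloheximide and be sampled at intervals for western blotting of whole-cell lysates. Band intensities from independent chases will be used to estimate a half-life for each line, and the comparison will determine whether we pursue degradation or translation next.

**Sample preparation.** A half-life requires a measurable starting band. Conventional SDS lysis can leave latency I lanes blank although RGC-32 is present, whereas added salt reveals a faint band and also raises the latency III signal. Every time point from both lines will therefore be lysed in buffer with 300 mM NaCl, alongside 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol.

**Controls.** Each chase will occupy one blot, loaded by equal cell equivalents. Loss of short-lived MYC will confirm that cycloheximide is working. Sampling will end before cells start to die.

**Estimation.** Unsaturated, background-subtracted signals will be normalized to a stable loading control and then to time zero. We will fit ln(fraction remaining) = −kt and calculate the half-life as ln(2)/k. The Akata band will start faint, so points below the measurable range will be treated as upper bounds.

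**Decision.** If the half-life is reproducibly shorter in Akata, we will proceed to proteasome inhibition with the same buffer. If it is similar or longer, we will examine translation.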